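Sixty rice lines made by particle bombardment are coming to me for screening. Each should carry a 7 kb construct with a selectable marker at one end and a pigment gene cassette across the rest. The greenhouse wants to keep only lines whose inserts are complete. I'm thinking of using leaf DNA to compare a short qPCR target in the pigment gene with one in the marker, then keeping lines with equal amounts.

Equal amounts would tell me only that those two small stretches are equally common. Bombarded DNA breaks at varying positions, and an insert missing its promoter or terminator could pass. Whether it broke during delivery or insertion, I need an amplicon across the damage to see it.

I'll cover the construct with overlapping amplicons, trying 1–2 kb first, and give each a standard curve. I'll divide every region by the marker and treat a repeatable drop in any one as evidence of disruption. A raised ratio could mean that the marker itself is damaged. Replicates of intact plasmid in untransformed rice DNA will show the normal scatter. The 0.9 cutoff used for cervical HPV is only a starting guess for rice, so I'll compare calls with junction sequencing in both passing and failing lines.

Many intact copies can conceal one broken copy, so I'll also measure copy number against a rice gene. Once the panel agrees with sequencing, I'll shortlist low-copy lines that pass in every region.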